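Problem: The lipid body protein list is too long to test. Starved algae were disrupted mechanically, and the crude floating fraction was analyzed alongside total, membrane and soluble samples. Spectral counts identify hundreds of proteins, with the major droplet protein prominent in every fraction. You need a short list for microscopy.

Genuine coat proteins can be plentiful in a usable droplet fraction without being enriched over any control. An enrichment requirement can therefore remove your best targets. Do not calibrate on the marker's ratio or discard the sample because of it.

Check: Proceed if the marker is abundant and stained droplets look intact.

Remedy: Retain proteins with two or more peptides and detection in every droplet replicate. Calculate abundance as (count/length) divided by the sample's summed (count/length), averaged over replicates. Accept the top 10% whatever their ratios. Also accept proteins that are droplet-exclusive, over tenfold enriched against any control, induced over fivefold, or homologous to lipid-related proteins.

Remove obvious contaminants and work downward by abundance. Break near ties by enrichment against all controls, while keeping a few abundant, unenriched entries. Neither induction nor a predicted hydrophobic anchor should lift a scarce protein above them.

Confirmation: These thresholds have limited support, so test each fusion against a neutral lipid dye. Expect fewer than half to overlap with it.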